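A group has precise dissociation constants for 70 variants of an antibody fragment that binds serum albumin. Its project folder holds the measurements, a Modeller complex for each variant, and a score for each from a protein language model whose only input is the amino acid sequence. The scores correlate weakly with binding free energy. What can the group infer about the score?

Let variant x have measured energy y = RT ln Kd = G(x) + e, where e is assay error.

A structural score S applied to models from builder B gives S(B(x)). Its correlation with y depends on both functions, and averaging retains B's systematic errors. Rejecting S would therefore require varying B first.

Here the prediction is L(x), computed from sequence alone. B appears nowhere in corr(L(x), y), so rebuilding cannot change it. With e small, the ordinary inference holds: L predicts these affinities poorly. Bootstrap over variants to quantify the uncertainty.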